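## When chelators cost metabolic activity

In human lung slices stored cold for three to four weeks and rewarmed in their storage solution, TiProtec's iron chelators lower metabolic activity as measured by Alamar Blue. Complete TiProtec is the usual choice because chelators protect many cell types from cold injury, and testing at two weeks does not reveal the later penalty. Similar live/dead staining is also unsafe evidence of similar preservation: slices can stain alike while differing severalfold in metabolic activity.

## Storing and measuring slices

For storage lasting 21–28 days, omit both deferoxamine and LK 614. Expect to retain about half of fresh activity at four weeks, roughly five times as much as with chelators.

Rest punches overnight in culture medium and measure baseline activity. Store them at 4 °C in 500 µL chelator-free TiProtec with 1% penicillin/streptomycin, without solution changes. Rewarm for 3 h at 37 °C in the same solution.

Measure metabolism alongside any staining. Incubate triplicate punches individually in 445 µL warm phenol-red-free DMEM/F-12 plus 5 µL Alamar Blue for 2 h at 37 °C, shaking. Read fluorescence at 560/590 nm, subtract blanks and normalize to baseline.

## Why the readings diverge

Alamar Blue reports cellular reducing activity, whereas live/dead staining reports esterase activity and membrane integrity. Respiratory enzymes need iron, so one possible explanation is that chelators deplete iron the cells require. Alternatively, chelators present during rewarming or the assay may suppress dye reduction reversibly. Omitting them raises the reading just after rewarming either way, but in the second case it might not give better tissue.

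## Checking a different system

If your system differs, compare same-donor punches stored for the intended duration without chelators, with chelators, and with chelators washed out before rewarming. Run Alamar Blue when you would normally use the slices, and choose the most active condition, keeping the chelators if results are similar.

## Where this applies

The penalty occurs in peritumor lung punches 4 mm wide and 500 µm thick. Thinner slices, diseased lungs and washout before rewarming are untested, so treat it as a possibility there.

Through 14 days, slices in either formulation still respond to fibrotic stimulation, and chelators keep gene expression during storage closer to that of fresh tissue. Neither property has been tested after longer storage.

By default, use complete TiProtec for up to two weeks, and omit the chelators for slices stored three to four weeks and rewarmed in their storage solution.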